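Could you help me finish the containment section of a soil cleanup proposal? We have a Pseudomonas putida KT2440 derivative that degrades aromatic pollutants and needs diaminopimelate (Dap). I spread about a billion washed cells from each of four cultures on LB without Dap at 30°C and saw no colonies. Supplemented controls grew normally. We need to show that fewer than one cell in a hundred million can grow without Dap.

Your blank plates support that limit only on LB. Dap cross-links the cell wall, so a partial bypass could leave cells that burst there but multiply somewhere gentler.

The priority is to repeat the assay with osmotic support alongside LB. Autoclave brain-heart infusion at 75 g/L with agar at 20 g/L, and mix it 1:1 with separately autoclaved 200 g/L sucrose containing 10 mM magnesium sulfate. Add 50 µg/mL Dap to some plates of each medium for viable counts, and check that your strain grows well on them.

Put each washed culture on both media at 30°C and keep watching for late colonies. Verify any on the same selective medium, because moving them to LB could wrongly eliminate them.

Divide verified escapees by viable cells plated, and judge your target against whichever medium gives more. Zero colonies gives a 95% upper bound of 3/N, so N must exceed 3 × 10⁸ cells per medium.

The evidence for this undercount comes from E. coli, so only your comparison will show whether P. putida behaves similarly. Test persistence in contained soil samples separately.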